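Can a cell display a marker that it never made? Natural killer cells do so after contact with activated T cells, from which they collect the surface protein CD3. A cytometry gate that rejects everything bearing CD3 then throws away real killer cells.

Plant roots offer another example. Some mCherry intended for the endoplasmic reticulum remains loose and passes into adjoining cells, making a promoter's territory look too wide. In each case, the marker is detected correctly, but it has travelled since the event it was meant to report.

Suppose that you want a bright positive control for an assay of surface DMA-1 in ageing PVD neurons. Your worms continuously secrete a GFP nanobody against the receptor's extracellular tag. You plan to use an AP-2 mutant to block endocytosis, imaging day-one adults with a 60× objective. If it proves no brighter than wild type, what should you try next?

This control assumes that label stays where it first binds, although it has the animal's lifetime to move. The plasma membrane corresponds to the T cell or the expressing root cell, and endosomes are the recipients. Their light inflates the wild-type baseline, so a successful block could look like a failed one. Because this transfer happens within one neuron, you need to resolve compartments rather than identify cells.

We advise locating the signal before seeking a stronger block. Secreted nanobody marks both current and former surface receptor, and the internal share probably dominates despite quenching and breakdown. Expect AP-2 loss to give dimmer neurons with fewer puncta in the axon initial segment. In wild type, total the punctate and diffuse green separately, and test puncta for overlap with RAB-7 and AP-2. Add a red tag to the receptor's cytoplasmic side to check expression, and confirm that mutants still secrete nanobody. If internal green dominates, base the ageing assay on a surface-selective readout, such as a pHluorin tag.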